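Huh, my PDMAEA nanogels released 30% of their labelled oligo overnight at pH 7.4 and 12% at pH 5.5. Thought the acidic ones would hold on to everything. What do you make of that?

The trend is what I'd expect, and 12% doesn't mean the nanogels have failed. My best bet is that much of it was never tightly bound. In order of likelihood:

1. Loosely held oligo or free dye is giving you a background at both pH values, especially after transfer into salty buffer. Wash the loaded gels briefly in cold pH 5.5 buffer at the same ionic strength, and raise N/P if plenty still escapes.

2. Some is real release through hydrolysis, particularly at 37 °C. For the dissolved polymer, mild acid slows the first day's hydrolysis only severalfold, far less than the drop in hydroxide suggests, so don't count on pH 5.5 to stop it. Loaded gels may differ, so check by measuring free dimethylaminoethanol at both pH values. Use freshly made gels and keep them cold until the assay.

3. Small nanogels are escaping your separation and being counted as released. Try a harder spin or a tighter membrane that still passes free oligo.

To tell them apart, sample at 0, 1, 4 and 24 hours. An early jump followed by a plateau suggests loose material, while a continuing climb, even one that slows, suggests hydrolysis. Run the released fraction on a gel beside free oligo to distinguish intact oligo, free dye and nanogels stuck in the well.

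If the label is fluorescein, bring samples and standards to pH 8 after separation, because it is much dimmer at 5.5 and your 12% could be an underestimate. If you need tighter retention, replace some DMAEA with the much more stable DMAEMA.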